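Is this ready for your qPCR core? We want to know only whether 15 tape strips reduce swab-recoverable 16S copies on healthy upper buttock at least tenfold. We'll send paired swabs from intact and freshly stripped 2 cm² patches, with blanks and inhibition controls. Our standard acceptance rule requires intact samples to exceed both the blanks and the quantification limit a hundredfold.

Your stripped swabs come from beneath the layers where most bacteria live, so they may hold nothing but background. As sequencing baselines, such swabs can make recovery look falsely poor. That is why recovery studies wound with 15 strips, one patch per visit, and take a deep reference at about 10 on the opposite buttock, checking the depth locally because labs' results differ.

You, however, need only an upper bound on quantity. If a stripped swab falls to background, your acceptance rule puts it about a hundredfold or more below its partner, which answers your question. If it stays measurable, you calculate the ratio directly.

Send them as planned, with 15 strips, and we'll report any undetectable samples as below the limit.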